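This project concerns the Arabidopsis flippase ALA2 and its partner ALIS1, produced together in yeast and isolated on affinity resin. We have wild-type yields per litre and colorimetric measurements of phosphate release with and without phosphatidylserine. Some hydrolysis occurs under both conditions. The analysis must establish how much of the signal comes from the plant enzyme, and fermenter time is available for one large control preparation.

The customary choice would be an asparagine substitution at the phosphorylated aspartate, grown at wild-type scale. We will not commit the fermenter to it, because that change can depress expression of both subunits. Any yeast ATPase bound to the complex would dwindle with it, mimicking successful inactivation.

**Primary control.** We will use the glutamate-to-glutamine substitution in the actuator dephosphorylation motif. Its Drs2p counterpart, E342Q, preserves the yield that D560N loses. This guidance rests on a single yeast complex and gives no fold value, so both ALA2 mutants will be piloted.

**Yield.** ALA2 and ALIS1 will be blotted at equal total membrane protein. Eluates representing identical culture volumes will then be quantified against serially diluted wild type. Production volume will equal the wild-type volume divided by r, the mutant-to-wild-type ratio of complex recovered per litre. An impractical volume will rule a construct out.

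**Activity.** We will report the rate with phosphatidylserine minus the rate without it. Backgrounds will be compared per volume of identically prepared eluate, since concentrating a scarce mutant could inflate its background by roughly 1/r. The control must match wild type in subunit amounts and background while lacking stimulation.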